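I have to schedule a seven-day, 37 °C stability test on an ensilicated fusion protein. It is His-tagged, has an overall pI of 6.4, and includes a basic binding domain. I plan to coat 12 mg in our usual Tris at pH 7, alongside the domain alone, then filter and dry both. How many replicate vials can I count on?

My count assumes that two different proteins will yield equally under one recipe. A default flatters whichever material happens to suit it. Similarly, a drug in an acid-resistant polymer can release well in standard test fluid yet poorly at the lower pH of a fed monkey's gut.

Tris suits my basic domain, but the whole fusion probably attracts silica too weakly. Its particles could pass through the filter, leaving no vials at all.

A basic domain doesn't ensure powder from a near-neutral protein, and magnesium can add precipitate while capturing little. I'll first compare Tris with 50 mM glycine, pH 7.4, which can give nearly complete capture. The evidence is slim, so I'll run 1 mL trials, assay supernatant and wash, and allocate vials only after scaling up the winner.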